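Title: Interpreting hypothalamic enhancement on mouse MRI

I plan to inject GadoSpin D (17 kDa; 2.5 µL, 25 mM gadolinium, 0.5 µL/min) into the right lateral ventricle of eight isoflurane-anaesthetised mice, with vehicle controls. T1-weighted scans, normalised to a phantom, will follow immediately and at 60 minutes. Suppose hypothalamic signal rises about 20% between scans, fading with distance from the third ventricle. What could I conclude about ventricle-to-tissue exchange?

I picture the tracer passing from the lateral to the third ventricle, with much continuing to the cisterns and eventually blood. The chelate should stay intact, and the small, diluted amount returning through blood would hardly produce this gradient.

Could the injection force it into tissue? The rate exceeds mouse CSF production, roughly 0.3 µL/min, but lasts only five minutes, with outflow open. Pressure would have to breach the lining or keep driving fluid long afterwards to explain the rise between scans. That seems unlikely, especially as most ependyma already admits molecules this size.

Could I be seeing bright CSF blurred into neighbouring voxels? That affects the immediate border, but would not explain a gradient extending several voxels. I estimate diffusion over roughly half a millimetre in an hour, which makes real penetration plausible.

I would conclude that this 17 kDa tracer passes from ventricular CSF into adjacent hypothalamus within an hour under isoflurane, assuming vehicle signal stays flat. The 20% is a signal change, so I could not treat it as a concentration or exchange rate, or use it to distinguish diffusion from flow or tanycyte transport.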